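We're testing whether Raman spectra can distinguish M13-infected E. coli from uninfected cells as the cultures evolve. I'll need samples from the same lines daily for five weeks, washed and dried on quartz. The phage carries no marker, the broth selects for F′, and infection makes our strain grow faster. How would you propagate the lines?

Your reference samples depend on a trait that dividing cells are free to lose. Without selection, an element that occasionally fails to reach a daughter can fade from a lineage, and that is probably why M13 can vanish from most repeatedly diluted cultures. Keeping F′ doesn't ensure its survival, and neither does the growth advantage. You could end up scoring correct "uninfected" calls as failures of the spectroscopy.

Transfer 1:100 daily, and include about one uninfected ancestral cell per hundred cells carried over, grown fresh from frozen stock. This can maintain the phage. Supplement the uninfected lines equally.

Fast growth may outlive the infection, so verify your labels every five passages by spotting filtrates on a lawn of ancestor, with PCR for negatives. Treat a positive spot as evidence about the culture, since it can't tell you that every cell is infected.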